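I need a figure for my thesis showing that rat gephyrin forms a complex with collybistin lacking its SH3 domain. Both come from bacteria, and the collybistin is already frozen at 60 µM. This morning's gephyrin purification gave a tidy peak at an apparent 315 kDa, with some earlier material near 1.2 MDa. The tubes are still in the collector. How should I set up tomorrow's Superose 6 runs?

Save the 1.2 MDa tubes as their own pool before anyone clears the collector. These higher oligomers assemble with your collybistin unaided, whereas the tidy trimer peak will elute separately from it, despite the SH3 deletion, unless you supply brain lipids.

Tomorrow, try each pool with and without Folch fraction I, solubilized in 1% dodecyl maltoside (DDM). Bring proteins and lipid to roughly 17 µM each, chill for half an hour, centrifuge and inject. Lipid runs need 0.01% DDM in the eluent. Look for a void peak beyond what either protein gives alone under the same conditions, and expect most from oligomers with lipid.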